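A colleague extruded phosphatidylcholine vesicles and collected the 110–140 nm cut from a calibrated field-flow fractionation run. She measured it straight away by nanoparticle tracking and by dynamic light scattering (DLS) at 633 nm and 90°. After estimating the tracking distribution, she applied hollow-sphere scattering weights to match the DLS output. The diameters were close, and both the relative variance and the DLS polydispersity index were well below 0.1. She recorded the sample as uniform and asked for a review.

Her conclusion stands. Intensity conversion misleads when a vesicle population has broad tails for the weighting to suppress. With these optics, the thin-shell weight crests near 225 nm and disappears near 350 nm, so an ordinary polydisperse extrusion can emerge looking much narrower than DLS indicates. Such samples should be compared using their original number distribution.

This sample, however, is a 110–140 nm fraction. Its tails were physically removed before measurement, and over that short interval the weight rises smoothly by only about a factor of two. Reweighting therefore shifts the mean slightly and has no broad population to conceal. The low polydispersity index independently supports her reading.

She can keep her calculation as it is. Each bin count is multiplied by d⁴[sin(qd/2)/(qd/2)]², where d is diameter and q is the scattering vector, and the products are normalised to fractions wᵢ. The mean is m = Σwᵢdᵢ, and the relative variance is Σwᵢ(dᵢ − m)²/m². She should label these as intensity-weighted, file them with the DLS values, and use the vesicles as planned.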